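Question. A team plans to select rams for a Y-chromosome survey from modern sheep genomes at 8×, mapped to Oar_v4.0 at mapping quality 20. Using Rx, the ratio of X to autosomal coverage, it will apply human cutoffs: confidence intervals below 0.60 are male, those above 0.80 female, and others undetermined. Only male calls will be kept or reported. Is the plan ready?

Model answer. The criteria were calibrated in one species and will judge another. A transferred rule expects the values of its original subjects, which does harm if the mismatch pushes cases across a boundary that governs the decision.

The mismatch is real here. Ewes average about 0.74 and rams 0.42, possibly owing to incomplete assembly, so typical ewes will be undetermined. Identifying both sexes would require cutoffs drawn from the clusters, starting at 0.65 and 0.50.

This team, though, drops female and undetermined animals alike. Only the 0.60 boundary affects its selection, and typical rams lie well below that while typical ewes lie well above. The plan can run as written: calculate Rx and its standard error, and keep animals whose Rx plus 1.96 standard errors is below 0.60.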